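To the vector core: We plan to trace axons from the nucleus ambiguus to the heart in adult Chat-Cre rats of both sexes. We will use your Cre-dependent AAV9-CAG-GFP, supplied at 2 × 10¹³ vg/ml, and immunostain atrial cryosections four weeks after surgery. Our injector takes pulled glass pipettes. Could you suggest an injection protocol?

Your protocol has to allow for a long wait after dosing a region essential to life. An animal can recover well from such surgery without tolerating the dose for the whole experiment. In mice, AAV in the ventrolateral medulla can cause sudden toxicity at two to three weeks, for unknown reasons. In rats we can only suspect it, but concentrated stock might cost you animals before any hearts are collected.

We would borrow the approach reported to avoid this in mice while still labeling cardiac ganglia. Mix 1 µl of stock with 9 µl of cold sterile PBS, giving 2 × 10¹² vg/ml, and inject 50 nl at each of three sites along the right nucleus. Take a few rats through all four weeks to test both tolerance and labeling. Check weight, breathing and activity daily against preset humane endpoints, and lower the dose if any decline late.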